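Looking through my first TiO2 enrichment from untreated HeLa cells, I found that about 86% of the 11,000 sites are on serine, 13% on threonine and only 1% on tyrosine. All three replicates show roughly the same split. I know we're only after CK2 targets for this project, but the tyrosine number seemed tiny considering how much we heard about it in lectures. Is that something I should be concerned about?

No, that split is just what you should expect from untreated HeLa cells. TiO2 enrichments typically give around 85 to 90% phosphoserine, 10 to 15% phosphothreonine and 0.5 to 2% phosphotyrosine, so three replicates agreeing across 11,000 sites is a good first result.

Tyrosine phosphorylation gets so much lecture time because of its importance in growth signaling and cancer. It is scarce because tyrosine kinases are tightly controlled and phosphatases remove it quickly. People studying it usually stimulate their cells and enrich with phosphotyrosine antibodies, which you won't need for CK2.

Keep the protocol as it is and move on to the analysis:

- Filter for a localization probability of at least 0.75, since CK2 sites often sit among neighboring serines.
- Look for serines and threonines with acidic residues downstream, especially at +3. These should be plentiful in your data.
- Check for familiar targets such as CDC37 Ser13 or EIF2S2 Ser2, though any single peptide can be missed.
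- Compare site intensities between replicates, where correlations of about 0.9 or better on log values are reassuring.

A motif match only makes a site a candidate, so the natural next experiment is to compare vehicle with a selective CK2 inhibitor such as SGC-CK2-1. Include both an early and a late time point, because many CK2 sites turn over slowly.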